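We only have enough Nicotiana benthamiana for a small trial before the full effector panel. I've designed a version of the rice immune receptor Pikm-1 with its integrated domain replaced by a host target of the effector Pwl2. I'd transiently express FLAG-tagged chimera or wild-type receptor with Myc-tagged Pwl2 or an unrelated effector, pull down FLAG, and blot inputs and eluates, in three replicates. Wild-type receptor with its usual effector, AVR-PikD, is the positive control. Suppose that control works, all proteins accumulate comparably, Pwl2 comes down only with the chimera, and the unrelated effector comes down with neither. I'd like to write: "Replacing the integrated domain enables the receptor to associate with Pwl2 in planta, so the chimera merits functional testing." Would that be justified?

My sentence needs three things to hold: Pwl2 recovery must depend on the receptor, the difference must come from the domain replacement, and the wording must stay within what a pull-down shows.

Could Pwl2 simply stick to the beads, the FLAG antibody or the rest of Pikm-1? Then it should also come down with the wild-type receptor, and it doesn't. Could that negative reflect a poorly expressed or unusable wild-type protein? Accumulation is comparable, and it recovers AVR-PikD, so it can be pulled down and can hold an effector under these conditions.

The chimera is the part I know least about. Accumulating doesn't mean folding properly, and a swapped domain could make it sticky. But the unrelated effector has the same Myc tag, is present at a similar level and stays behind, which argues against general stickiness or tag binding. One effector can't define the full specificity range, but I'm not claiming that, and the panel will address it.

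Might a plant protein bridge the two? Possibly, but "associate" allows for that. They could also meet after lysis, as in any co-immunoprecipitation. Here "in planta" describes proteins co-expressed in leaves and recovered together, and I make no claim about where in the cell they meet. Even binding in the extract would depend on the replacement and lead me to the same next experiment.

The biggest unknown is whether association produces immunity. The chimera could be autoactive, or bind Pwl2 and fail to signal through Pikm-2. That would undermine a claim of recognition or resistance, but I'm only saying that it merits functional testing, which is how I would find out. Nor do I need to map the binding surface, since "replacing the domain enables" describes exactly the difference between my two constructs.

Three consistent replicates are enough for this qualitative result, and further controls would use scarce plants without changing the next step. If the blots come out as described, the sentence is justified, so I'll run the trial as designed and keep the wording.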